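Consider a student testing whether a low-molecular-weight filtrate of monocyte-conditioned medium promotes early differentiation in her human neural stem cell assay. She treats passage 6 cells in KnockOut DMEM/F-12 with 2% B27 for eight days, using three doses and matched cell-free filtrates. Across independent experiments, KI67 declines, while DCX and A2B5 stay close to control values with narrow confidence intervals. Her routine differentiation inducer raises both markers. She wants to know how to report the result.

Unchanged lineage markers deserve suspicion when the recipient culture may be unable to respond. This can happen in Neurobasal/B27, where monocyte factors may reduce proliferation without revealing their effect on differentiation. It can also happen after lengthy passaging, which may remove the glial response. Although the evidence is exploratory, such results call for a repeat with early-passage cells in KnockOut DMEM/F-12 and B27.

This student already used those conditions, and her inducer confirms that both markers could rise. The ordinary reading therefore applies, and she can proceed with her existing data.

She should fit `percent positive ~ conditioning × dose + (1 | experiment)` for each marker, adding a donor effect if several donors contributed. She should then give the difference from the matched control at each dose, with its confidence interval. Her report can state that the filtrate reduced proliferation without detectably increasing early neuronal or glial markers in this assay. As with any culture experiment, she should specify the line, medium, passage and duration to which that conclusion applies.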